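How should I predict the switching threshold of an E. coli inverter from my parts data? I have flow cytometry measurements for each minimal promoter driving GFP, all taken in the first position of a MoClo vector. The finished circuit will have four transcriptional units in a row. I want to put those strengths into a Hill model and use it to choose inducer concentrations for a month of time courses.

Those strengths may not survive assembly. Three units will acquire different upstream scars, which polymerase contacts, and each promoter can shift by its own factor, sometimes beyond tenfold. One correction factor therefore cannot rescue the model. Measure each promoter behind its actual junction first. To retain your original values, keep the original junctions or screen random 36-base spacers between scar and promoter in each promoter's worst context, selecting matches both induced and uninduced. Designed "neutral" spacers are unreliable. Consider insulating all four, and verify the assembled inverter before scheduling time courses.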